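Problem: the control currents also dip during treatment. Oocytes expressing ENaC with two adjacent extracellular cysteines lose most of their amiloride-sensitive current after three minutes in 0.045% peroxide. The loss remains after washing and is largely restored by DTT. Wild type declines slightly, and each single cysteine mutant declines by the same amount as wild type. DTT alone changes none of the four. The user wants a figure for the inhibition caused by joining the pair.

Most people would divide the double mutant's response by wild type's, and here that is correct. It overstates linking when peroxide inhibits through one unpaired cysteine, which shows up as a single mutant losing more current than wild type and not regaining it in DTT. That would be a reason to seek a cleaner estimate with 1 µM copper sulfate for about 40 seconds. These single mutants both match wild type, so the peroxide recordings are suitable as they stand.

1. In each trace, subtract the current remaining in amiloride from the readings taken before peroxide and after washout.
2. Divide the later value by the earlier one to obtain R, and summarize it for each construct across oocytes.
3. Calculate inhibition as 1 − R_double / R_wildtype. This removes the small decline shared by all the constructs. The general expectation without a link is R_single1 × R_single2 / R_wildtype, which reduces to R_wildtype when both singles equal wild type.
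4. Show the washout and DTT portions of the recordings. An extra loss that needs both cysteines, remains in plain buffer and lifts on reduction supports a link. Recovery need not reach the original baseline, since the shared decline may persist.
5. State that DTT alone had no effect. There is therefore no sign of bonds formed beforehand, and no reason to add a reducing pretreatment.
6. For any further replicates, keep the usual schedule of three minutes in peroxide, one minute of washing and two minutes in 10 mM DTT, applied to all four constructs.

Present the value and its uncertainty as a reduction in whole-cell current, with the single mutants plotted beside it. The effect on an individual channel also depends on what fraction was linked before and after treatment. If the cysteines are later moved, examine the new single mutants before reusing this calculation.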